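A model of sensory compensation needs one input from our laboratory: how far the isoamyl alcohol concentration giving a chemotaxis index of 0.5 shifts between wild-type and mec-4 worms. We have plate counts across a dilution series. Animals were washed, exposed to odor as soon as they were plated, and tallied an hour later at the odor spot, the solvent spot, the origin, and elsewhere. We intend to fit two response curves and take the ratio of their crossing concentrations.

Suppose N worms start moving at time d after odorant is applied. A fraction f gets trapped, and a share p of those chooses odor. The expected counts are O = Nfp and C = Nf(1 − p).

Thus (O − C)/N = f(2p − 1), which penalizes slowness, whereas (O − C)/(O + C) = 2p − 1.

However, p depends on d, because the odor evaporates and spreads. Washed mec-4 worms remain clustered for about 15 minutes, while wild type starts almost immediately. Removing origin counts changes only a denominator and leaves p untouched. The mutant's threshold could consequently appear too high.

We must therefore collect new counts with d near zero for both strains. Plate and blot them, wait 15 minutes, confirm separation, and only then apply odorant and solvent. Add azide to both spots 5 minutes later, so that captures cannot precede odor. After a common interval longer than two hours at 18–22°C, count paralyzed animals in equal areas.

Fit (O − C)/(O + C) against log concentration and divide the mutant's 0.5 crossing by wild type's, checking that enough worms were trapped.

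The dependence on d is reasoned and remains unmeasured. Assaying one dilution with and without the wait would test it.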